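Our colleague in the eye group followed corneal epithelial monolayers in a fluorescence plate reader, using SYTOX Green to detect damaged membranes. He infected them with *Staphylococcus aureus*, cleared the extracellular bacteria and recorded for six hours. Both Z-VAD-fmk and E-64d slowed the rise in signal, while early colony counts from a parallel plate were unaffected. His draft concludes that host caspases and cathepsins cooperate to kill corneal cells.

One bacterial enzyme could account for both drug effects. *S. aureus* secretes staphopain A, a cysteine protease that promotes apoptosis-like death once bacteria reach the epithelial cytosol. E-64 inhibits it, making E-64d ambiguous, and Z-VAD-fmk does so more weakly. Roughly three quarters or more of early lysis can depend on this protease, so incomplete inhibition might still flatten his curves. His counts would look normal, as entry, phagosomal escape and initial growth do not need it.

He should proceed as follows.

1. Confirm that his strain secretes staphopain A, and check for other secreted cysteine proteases.
2. Measure cleavage of a fluorogenic substrate by purified enzyme across a Z-VAD-fmk dilution series bracketing his dose. Include vehicle, no-enzyme and E-64 wells.
3. Above all, test each drug against vehicle using wild-type, staphopain A-deficient and complemented bacteria. Adding protease to the medium cannot replace this, because killing needs cytosolic bacteria.
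4. Subtract the fluorescence of uninfected wells given the same treatment. Calculate protection as 1 − (corrected drug signal / corrected vehicle signal), at matching times.
5. Read until the mutant produces a clear signal. It may catch up by about ten hours, and stopping at six could leave too little death to assess.
6. Interpret remaining protection in the mutant as evidence of another target. If protection disappears, either the drug inhibited staphopain directly or its host target acts downstream.
7. Knock out the proposed caspases, and likewise the cathepsins. Use microscopy to see whether caspase activation precedes dye entry, since late activation can accompany this death without causing it.

The cross-inhibition evidence comes from purified enzyme. Its contribution within corneal cells is unknown, and host proteases may still matter. He should not extend this explanation to macrophages or neutrophils, where the bacteria remain in phagosomes and staphopain A has no evident role in killing.

Meanwhile, his draft can state: "Both inhibitors slowed membrane permeabilisation. Because bacterial staphopain A is a possible target of each, this does not establish dependence on host caspases or cathepsins."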